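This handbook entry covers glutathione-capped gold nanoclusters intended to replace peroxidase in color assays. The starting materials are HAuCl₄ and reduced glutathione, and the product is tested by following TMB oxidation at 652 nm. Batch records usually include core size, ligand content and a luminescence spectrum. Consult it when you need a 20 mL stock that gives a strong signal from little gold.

1. Mix 14.72 mL water and 2.00 mL fresh 20 mM HAuCl₄, then rapidly add 3.00 mL of 20 mM glutathione. This supplies 1.5 thiols per gold.
2. **Add 280 µL of 1 M NaOH and verify a pH near 10 before heating.** This step matters most. Left at about pH 2, the mixture yields clusters of similar size and ligand content with only around a thirtieth of the activity.
3. Stir for 24 hours at 70 °C and 500 rpm. Leave out borohydride and ethanol, which give poorer catalysts.
4. Exchange three times into phosphate-buffered saline (10 kDa, 5,000 × g, 15 minutes) to remove leftover reagents, and filter at 0.22 µm.
5. Assay with TMB and 1 M peroxide near pH 3, because even clusters grown in base work best in acid.
6. Record the initial slope minus a cluster-free blank, since luminescence does not measure catalysis.
7. Compare with a small NaOH-free batch at matched gold concentration. The supporting evidence is sparse and pH 10 may not be optimal, so screen base doses if the advantage is slight.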